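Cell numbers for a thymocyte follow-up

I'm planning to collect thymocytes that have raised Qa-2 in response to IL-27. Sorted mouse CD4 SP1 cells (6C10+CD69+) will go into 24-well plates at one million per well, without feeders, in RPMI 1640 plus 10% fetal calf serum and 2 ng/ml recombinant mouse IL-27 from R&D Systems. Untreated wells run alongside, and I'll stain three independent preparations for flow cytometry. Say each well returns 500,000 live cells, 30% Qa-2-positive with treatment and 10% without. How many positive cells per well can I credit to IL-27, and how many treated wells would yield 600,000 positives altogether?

On your figures, a treated well returns 500,000 × 0.30 = 150,000 Qa-2-positive cells, and an untreated well returns 500,000 × 0.10 = 50,000. The difference is 100,000 per well. Because live recovery is equal, this is a real gain in positive cells. For collection, every positive cell in a treated well counts, so you need 600,000 ÷ 150,000 = 4 wells.

Crediting the difference to IL-27 would be wrong if something else in the vial raised Qa-2, since the untreated wells would lack that too. Endotoxin is the usual candidate, but very little can arrive at this dose. Commercial cytokines of this grade are typically specified at below 0.1 to 1 endotoxin unit per microgram. At 2 ng/ml, even the higher limit gives only 0.002 units per ml, or roughly 0.2 pg/ml, which is generally less than the serum contributes to both sets of wells. Sorted CD4 thymocytes also respond poorly to endotoxin, and there are no feeders to sense it and release cytokines. A protein impurity making up a few percent of the preparation would be present at only tens of picograms per ml, and would itself have to be a potent Qa-2 inducer. By contrast, IL-27 signals through STAT1 in T cells, a natural route to raising an MHC class I molecule such as Qa-2. An impurity is too unlikely an explanation to alter the calculation.

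The straightforward reading holds. **You can credit 100,000 positive cells per well to IL-27, and four treated wells will yield 600,000 positives altogether.** Those wells require four million sorted SP1 cells, and their yield comprises 400,000 positives attributable to IL-27 and 200,000 expected without it.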